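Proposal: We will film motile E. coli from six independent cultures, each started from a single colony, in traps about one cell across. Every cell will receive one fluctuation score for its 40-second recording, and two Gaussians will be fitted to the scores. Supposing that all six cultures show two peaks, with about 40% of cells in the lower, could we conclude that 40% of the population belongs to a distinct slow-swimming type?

Review: Many readers will suspect a mixture of strains, but starting each culture from a single colony makes that unlikely. My concern is the step from two groups of measurements to two kinds of individual. A single kind that lingers in each of two states can also yield two peaks, if observations are short enough to fall mostly within one state. Repeating the experiment repeats the misclassification, so agreement offers no protection.

Bacteria in traps this tight do alternate between vigorous movement and prolonged slow spells. Your lower peak would include able swimmers filmed at a quiet time. The 40% would thus overstate the slow type, which might be only a small minority.

Please base the classification on each cell's history. Compute the standard deviation of intensity in a sliding window of about 5 seconds, normalised to an empty trap. If the pooled values are bimodal, set a threshold at the crossing of the weighted Gaussians, and show individual traces against it. Reserve "persistently slow" for cells below it in nearly every window, and report the share of time spent slow as a separate quantity.

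Also record for several minutes, and repeat the analysis on truncated videos. If the persistently slow fraction is still falling at full length, present it as an upper bound and record longer.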